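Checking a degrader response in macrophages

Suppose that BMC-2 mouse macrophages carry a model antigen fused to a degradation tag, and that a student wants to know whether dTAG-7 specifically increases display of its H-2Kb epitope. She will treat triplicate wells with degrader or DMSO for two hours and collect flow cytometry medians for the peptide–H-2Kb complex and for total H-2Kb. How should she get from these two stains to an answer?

Compare the background-subtracted complex signal directly with DMSO, and report total H-2Kb as a second result. In these cells, degrading the antigen raises total H-2Kb itself, while H-2Db stays flat. Dividing by the total would shrink the induction by the total's own fold increase, and demanding an unchanged total would reject a specific response. To judge specificity, add antigen-free parental cells, cells expressing untagged antigen, and an H-2Db stain. Call the response specific if the complex rises only with tagged antigen, parental totals hold steady and H-2Db does not move.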